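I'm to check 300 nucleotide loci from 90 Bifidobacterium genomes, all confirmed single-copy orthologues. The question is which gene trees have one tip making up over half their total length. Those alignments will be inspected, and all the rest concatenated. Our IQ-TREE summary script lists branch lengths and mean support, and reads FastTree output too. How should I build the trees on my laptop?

Paralogues would be most people's concern, but orthology is already confirmed. What catches my eye is one script taking scores from two programs, since a standard set for one needn't hold for the other. FastTree's supports run much higher than IQ-TREE's, probably through poorer model fit, and can let nearly every locus past a borrowed mean-support cutoff.

That only does harm if support decides something. My support column may well be inflated, but loci get flagged on branch length alone, and I could delete the column without changing the list.

I'll use the usual quick method, `FastTree -nt -gtr -gamma` in double precision, with no recalibration, and inspect the alignments with overlong tips.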